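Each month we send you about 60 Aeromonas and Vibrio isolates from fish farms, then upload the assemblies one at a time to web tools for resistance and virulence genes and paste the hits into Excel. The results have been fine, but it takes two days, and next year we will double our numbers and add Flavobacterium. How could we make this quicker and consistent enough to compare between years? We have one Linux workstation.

I'd run everything locally through one Snakemake workflow, using AMRFinderPlus for resistance and ABRicate with VFDB for virulence, merged into one table for Excel. Your workstation should process 120 assemblies in a few hours at most, unattended. Bactopia is a good ready-made alternative if nobody wants to maintain scripts.

For consistency, fix the software versions, databases and thresholds (80% identity and coverage is a reasonable ABRicate start). Update annually and rerun all archived assemblies, so database additions don't look like trends. Before switching, compare one previous month against your web results, and keep a few of those isolates as controls.

These databases cover fish pathogens unevenly, especially Flavobacterium, so few hits won't prove susceptibility or low virulence. Even a listed gene may be missed if VFDB's copy comes from another species. Before reporting a key gene absent, screen a known carrier of the same species and check your Bakta annotations. Add a custom virulence gene set, check gyrA separately for quinolone resistance, and test a subset phenotypically.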